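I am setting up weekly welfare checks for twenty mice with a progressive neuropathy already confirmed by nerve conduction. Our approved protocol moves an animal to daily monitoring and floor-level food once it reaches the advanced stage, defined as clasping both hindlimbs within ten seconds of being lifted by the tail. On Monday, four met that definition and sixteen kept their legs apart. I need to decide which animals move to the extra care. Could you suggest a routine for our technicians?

Move those four to extra care, and keep using the ten-second check.

Short lifts cause trouble when they are used to decide that a mouse has no impairment. Early in disease, the legs may remain apart through the first two minutes and drift together later. To investigate that, you would record a full six minutes without a break and compare hindlimb angles with those of wild types at 1–2 and 4–5 minutes. Your animals already have a diagnosis, however, and your decision concerns an advanced stage defined by clasping within ten seconds. A ten-second lift covers that whole criterion. Later closure would not change the classification, so there is no reason to impose a prolonged suspension.

Give the technicians these steps.

1. Check each animal's identity, weigh it, and watch it walk and reach food and water.
2. Lift it near the base of the tail, just above a soft surface, with its abdomen facing you.
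3. Time ten seconds and note whether both hindlimbs clasp. Lower the mouse as soon as the criterion is met, when the time is up, or if it becomes distressed.
4. If twisting or climbing hides the legs, mark the attempt as unreadable and repeat it later, as your protocol allows.
5. Record the date, the observer and either "clasped within ten seconds" or "no clasping within ten seconds".
6. Start daily monitoring and floor-level food that same day for every mouse that qualifies.
7. Keep the others on weekly checks, and refer weight loss or difficulty feeding to veterinary staff regardless of posture.

The remaining sixteen should be listed as having neuropathy without yet meeting the advanced-stage criterion.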